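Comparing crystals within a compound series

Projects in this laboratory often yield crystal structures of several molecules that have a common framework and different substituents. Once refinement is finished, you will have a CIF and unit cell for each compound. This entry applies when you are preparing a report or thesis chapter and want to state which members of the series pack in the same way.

1. Compare corresponding core atoms in XPac, initially with default tolerances. This locates shared periodic arrangements, called constructs.
2. Check that any 3-D construct contains all the molecules. Alternate molecules alone can produce one, and a low dissimilarity index says nothing about those omitted.
3. Run Mercury's Crystal Packing Similarity with 20 molecules, or 30 for very long or flat ones. Allow molecular differences and start with 20% distance and 20° angle tolerances. The default of 15 may sample a single double layer and miss different stacking.
4. Examine the overlay and expand it until it passes beyond a double layer, because these sizes are only guides. Review borderline mismatches to judge your tolerances.
5. Log the match count with the RMSD, which excludes unmatched molecules. Compare cells in one setting too, since a doubled axis may signal alternation.
6. Call a pair isostructural only when the construct omits nothing and the entire enlarged cluster matches. Anything less supports only a shared subset or layer.
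7. Repeat for each pair, because one crystal can share different layers with different partners.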